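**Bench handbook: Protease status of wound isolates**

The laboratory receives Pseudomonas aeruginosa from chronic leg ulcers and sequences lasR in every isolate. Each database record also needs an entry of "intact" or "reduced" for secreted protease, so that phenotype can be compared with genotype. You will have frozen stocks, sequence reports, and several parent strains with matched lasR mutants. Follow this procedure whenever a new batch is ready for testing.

1. **Base the entry on casein and elastin together.** The customary total protease substrate, hide powder azure, can give normal readings for deficient clinical isolates, even when it separates a reference strain from its mutant. Casein responds to AprA, LasB and protease IV, while elastin responds chiefly to LasB.

2. **Standardize the filtrates.** Grow replicates identically for 24 hours, filter, and dilute with medium to a shared harvest OD600 equivalent. Thaw only once. Otherwise, poor growth or handling can resemble protease loss.

3. **Include controls.** Sterile medium and filtrate held at 95°C for 10 minutes reveal background. Parent and mutant pairs show what loss looks like. Include clinical pairs, since these assays have limited validation and may not catch every mutant.

4. **Measure casein clearing.** Pipette 30 µL onto a 6 mm paper disk on skim milk agar and leave it at 37°C for 16 hours. Subtract 6 mm from the zone diameter to discount the disk.

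5. **Measure elastin digestion.** Mix 100 µL of the same filtrate, 10 mg of Elastin-Congo Red and 900 µL of buffer (100 mM Tris, 1 mM CaCl₂, pH 7.5). Shake for 6–18 hours at 37°C, pellet the undigested substrate, and read A495 against the blank.

6. **Calibrate both assays with diluted wild-type filtrate.** Convert readings to relative activity within the usable range, because half the zone does not mean half the enzyme.

7. **Classify without viewing genotypes.** There is no universal cutoff, so draw each one between proficient and deficient controls, allowing for replicate variation. Enter "intact" if both activities remain and "reduced" if both are low. A normal hide result never reverses this. Retest marginal or discordant samples, and record enduring splits by substrate. If you have no elastin, report only "caseinolytic activity".

8. **Review mismatches with sequence.** Metallic colony sheen and low 3-oxo-C12-homoserine lactone support LasR deficiency. Retain confirmed mismatches, because alleles and regulons differ among strains.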